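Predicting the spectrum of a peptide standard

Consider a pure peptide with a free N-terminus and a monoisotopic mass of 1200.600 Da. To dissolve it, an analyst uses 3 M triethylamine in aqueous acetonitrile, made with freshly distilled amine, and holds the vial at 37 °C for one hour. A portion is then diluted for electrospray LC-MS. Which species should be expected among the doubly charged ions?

Expect two species. Because a tertiary amine cannot form a Schiff base, it is natural to predict only the unchanged peptide at m/z 601.307. However, trialkylamines can contain their corresponding aldehydes even after distillation, and these condense with peptide N-termini with loss of water.

Acetaldehyde in triethylamine adds 26.016 Da. Dividing by the charge places the adduct at 601.307 + 13.008 = 614.315. The equivalent additions are 12.000 Da for trimethylamine and 40.031 Da for tripropylamine. Verify the accurate mass, then fragment the ion. An N-terminal adduct has shifted b ions and unchanged y ions.

To suppress the reaction, supply a primary amine to capture the aldehyde first. Add n-propylamine at 7–9 mol% of the trialkylamine, here 0.21–0.27 M, and allow 20 minutes at room temperature before introducing peptide. Compare samples made with treated reagent, untreated reagent and no trialkylamine. Only the untreated reagent should give the adduct.

The evidence covers few peptides, and the reaction is reversible, so abundance must be measured. At millimolar amine concentrations it may be small.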